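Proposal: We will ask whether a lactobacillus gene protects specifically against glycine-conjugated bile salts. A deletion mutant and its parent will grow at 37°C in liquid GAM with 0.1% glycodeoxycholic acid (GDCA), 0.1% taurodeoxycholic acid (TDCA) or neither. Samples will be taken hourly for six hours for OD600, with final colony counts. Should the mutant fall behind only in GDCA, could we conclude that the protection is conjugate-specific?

Review: The inference treats the two broths as physically equivalent throughout incubation. If one additive also alters the consistency of its medium, a biological difference becomes entangled with a difference in sampling. A second assay gives no reassurance when it draws on the same faulty aliquots.

Your decisive result would come entirely from the GDCA arm, where both turbidity and counts could err in either direction. It is unknown whether cells influence the problem, so you can't assume it cancels between strains. The gene might be assigned a specificity it lacks.

The difficulty is that GAM with 0.1% GDCA can solidify as incubation proceeds, while TDCA remains workable at 0.1%. Support for this is slim, and there is no established mechanism. Please lower GDCA to 0.05%, which permits six hours of readings, and include both salts at about 1 mM for the specificity comparison. Pilot these with each strain and without cells, checking hourly that they tilt and pipette freely. Base the claim only on cultures that pass.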